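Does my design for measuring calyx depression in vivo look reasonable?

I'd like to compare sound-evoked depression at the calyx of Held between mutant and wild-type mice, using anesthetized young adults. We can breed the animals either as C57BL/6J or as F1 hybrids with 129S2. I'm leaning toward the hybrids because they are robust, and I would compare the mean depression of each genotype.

The 129S2 cross is what stands out. Calyces in those hybrids fire about twice as fast in silence as C57BL/6J calyces and hardly depress with sound, so even your controls would give you little to measure. Breed on C57BL/6J.

Also record every cell's spontaneous rate. Wild-type depression is greatest, around 40%, in cells under 20 Hz, and taking one mean per genotype can shrink a real difference by about half. Budget for roughly half of your control cells being that quiet, and compare genotypes separately on each side of 20 Hz.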